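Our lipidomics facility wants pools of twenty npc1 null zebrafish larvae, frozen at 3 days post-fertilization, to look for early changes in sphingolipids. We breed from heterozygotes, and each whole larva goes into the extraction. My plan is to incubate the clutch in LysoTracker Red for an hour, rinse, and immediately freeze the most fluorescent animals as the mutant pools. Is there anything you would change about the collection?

Give the rinsed larvae two hours in dye-free egg water, dark and at 28.5°C, before choosing any. Then pool only those whose olfactory placodes remain bright after those of stained wild-type controls have faded.

Mutants release the dye slowly, but their initial brightness is so close to normal that immediate picking would mix siblings into your extracts and dilute any lipid difference. You cannot undo that after pooling. Because this selection has not been widely validated, genotype a spare set of bright larvae before submitting the samples.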